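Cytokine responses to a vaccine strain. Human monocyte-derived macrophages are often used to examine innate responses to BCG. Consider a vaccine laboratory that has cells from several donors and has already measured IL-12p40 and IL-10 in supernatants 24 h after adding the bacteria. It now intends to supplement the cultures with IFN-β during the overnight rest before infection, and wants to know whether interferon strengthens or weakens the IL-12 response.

The usual approach is to reason that IFN-β induces IL-10, which inhibits IL-12, and then to test one convenient schedule. Its flaw is that the schedule can determine the direction of the effect. In mouse macrophages infected with Mycobacterium tuberculosis, IFN-β given near infection suppresses IL-12p40 and TNF-α, while exposure beginning 8–12 h earlier enhances them. IL-10 increases either way. An overnight treatment therefore cannot stand for interferon exposure in general.

The evidence for this reversal is slim, and human cells with BCG may behave differently. The laboratory should establish its own timing curve as follows.

1. Split each donor's cells among IFN-β additions at 12, 8, 4, 2 and 0 h before infection, holding the dose constant. Include the actual overnight interval if it is longer, and provide matched vehicle wells.
2. Add BCG to all wells together and harvest them together. Apply one washout policy, since otherwise an early start is confounded with continued exposure.
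3. At every lead, calculate R = concentration with IFN-β and BCG / concentration with vehicle and BCG. Values below one indicate suppression, and values above one indicate enhancement. Estimate R and any crossing point from independent experiments with different donors.
4. Measure TNF-α, IL-10 and IL-1β in the same samples. Conclude that the p40 effect reverses only when enhancement at long leads accompanies suppression at 0 h in the same experiment.
5. Determine R at each lead with an IL-10 receptor-blocking antibody and with a control antibody. Compare ratios, because blockade itself raises baseline output.
6. Examine endogenous interferon in a separate receptor-blocking experiment. Removing a signal need not mirror adding it: without added IFN-γ, infected mouse macrophages lacking the type I IFN receptor make less p40.

Every conclusion should state its schedule. An increase in p40 establishes neither bioactive IL-12p70, which needs its own assay, nor better protection from the vaccine.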